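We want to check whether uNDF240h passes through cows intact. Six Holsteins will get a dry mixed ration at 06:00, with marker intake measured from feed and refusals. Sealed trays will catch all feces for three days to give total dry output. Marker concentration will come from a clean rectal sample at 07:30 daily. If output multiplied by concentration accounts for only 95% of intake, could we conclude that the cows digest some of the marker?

Best answer: Lost manure is the first suspect in any low recovery, but your sealed trays should rule that out.

Notice, however, that you are multiplying an all-day total by a concentration from one instant. That works only if the instant is typical. When composition cycles, a fixed appointment can give an untypical value every time, and the discrepancy looks like material appearing or vanishing.

Your appointment is ninety minutes after feeding, when feces tend to be poor in marker, probably because meals and rumination push digesta through unevenly. Applying that concentration to the entire output will tend to understate excretion. You could see incomplete recovery even if every gram came through, and reject a sound marker. So 95% would not demonstrate digestion.

In cows fed a dry ration once each morning, fecal uNDF240h, and any fiber digestibility based on it, is usually lowest 0–4 hours after delivery and near its maximum at about 12. If you need rectal samples, take them at 14:00, eight hours after feeding, or average samples from 18:00 and the next 06:00 delivery, over all three days. These should be closer to the daily mean, although their accuracy against total collection is untested. Since you will have all the feces anyway, mix each cow's daily output thoroughly, subsample it, and base your recovery figure on that concentration.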